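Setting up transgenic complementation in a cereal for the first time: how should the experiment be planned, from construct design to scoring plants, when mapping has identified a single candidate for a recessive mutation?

Put an untagged wild-type genomic copy into the homozygous mutant, and test whether rescue segregates with the transgene in several independent families. First confirm that your background can be transformed, since this often decides the schedule. Allow roughly a year, or longer if crossing is needed.

Check the gene model against RNA-seq, then clone the whole gene with its introns, 2 to 3 kb upstream and about 1 kb downstream, excluding neighbouring genes. Sequence the entire plasmid. If the gene is too large, use its cDNA behind the native promoter. Maize ubiquitin is another option, though ectopic expression can complicate interpretation. With either promoter, a cDNA may fail if the gene needs its introns for expression or alternative splicing. This varies by gene and construct, so if yours doesn't rescue, test a version with introns. Hygromycin selection works well in rice and barley, while bar is common in maize.

Use Agrobacterium on immature embryos, or mature seed callus for rice. If the mutant is sterile or weak, transform material from heterozygotes and genotype it. If the background is recalcitrant, transform an amenable variety such as Golden Promise barley or Fielder wheat and cross the transgene in, or ask your facility about regeneration aids such as GRF4-GIF1. Aim for 10 to 20 independent events, plus a few empty-vector controls.

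Design the genotyping before plants arrive. The transgene carries the wild-type sequence, so you need a primer outside the cloned region, or a tightly linked marker, to follow the native locus. Estimate copy number by qPCR or digital PCR, and advance at least three expressing, preferably single-copy events.

Treat T0 phenotypes as provisional, because tissue culture affects growth and fertility. Grow about 24 T1 plants per event without selection, or more if the mutation also segregates, so that transgene-free mutant siblings survive as your best controls. Randomise them alongside wild type and score quantitatively, blind to genotype.

Rescue confined to carriers across independent events confirms the candidate. Failure doesn't exclude it, so check expression and the gene model before revisiting the interval. It's worth starting CRISPR knockouts or ordering TILLING alleles in parallel, as they give independent evidence even if the construct fails.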